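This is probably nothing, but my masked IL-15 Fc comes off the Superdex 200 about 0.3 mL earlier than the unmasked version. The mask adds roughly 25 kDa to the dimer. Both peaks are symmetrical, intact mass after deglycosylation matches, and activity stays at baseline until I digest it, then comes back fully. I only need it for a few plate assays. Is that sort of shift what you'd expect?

Yes, that's about what I'd expect, and I'd go ahead with the plate assays. Assuming a standard 24 mL Superdex 200 column, adding 25 kDa to an Fc fusion of this size should bring it off a few tenths of a milliliter earlier. The exact shift depends on shape, linker flexibility and glycosylation, so it needn't match a calibration curve made with globular standards. Two Fc dimers sticking together would typically move the peak by a milliliter or more.

Your other results are the stronger evidence anyway. The symmetrical peaks suggest uniform material, the mass confirms that you made the right protein, and baseline activity with full recovery shows that the mask both blocks and releases. You don't need further characterization for this use.

Pool the main peak and freeze single-use aliquots at −80 °C, keeping only what you'll use within a few days in the fridge. Slow linker clipping during storage is worth avoiding because IL-15 is potent enough for a little unmasked material to raise the baseline. Make working dilutions in medium or buffer with 0.1% BSA so that you don't lose protein to the plastic.

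For the plates, compare the constructs in molar units, using each one's own molecular weight and extinction coefficient, since equal masses would underdose the masked version. Run masked, digested and unmasked protein side by side, with a mock digest as the masked sample and a few protease-only wells. Ten to twelve fourfold dilutions from about 100 nM will usually cover the active curves. If the masked protein stays flat at the top dose, report the masking as a lower bound rather than fitting an EC50.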